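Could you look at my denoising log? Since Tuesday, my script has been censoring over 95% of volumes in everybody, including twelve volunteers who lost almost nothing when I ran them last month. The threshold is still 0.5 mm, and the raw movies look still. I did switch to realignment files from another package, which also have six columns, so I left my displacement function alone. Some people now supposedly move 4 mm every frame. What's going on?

Your function is almost certainly misreading the new files' column order or rotation units. Framewise displacement usually multiplies rotations in radians by a 50 mm head radius. If translations land in those columns, a harmless 0.08 mm becomes 4 mm. If degrees are read as radians, the rotational contribution is inflated about 57 times.

SPM writes translations in millimetres first, then rotations in radians. FSL's MCFLIRT writes rotations in radians first, then translations. AFNI's 3dvolreg also puts rotations first, but in degrees, so both errors can happen together.

To tell which you have, open the old and new files for one of your twelve volunteers and plot all six columns. Matching traces in different positions mean the order changed, and a 57-fold scale difference means degrees. Ignore sign flips. Then reorder and convert on loading, and keep the 0.5 mm threshold. The corrected displacement should closely track last month's, with small differences between algorithms.

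If it doesn't, check that you're reading raw parameters and differencing between frames, or run fsl_motion_outliers with the --fd option on the unrealigned images for an independent comparison.

Regenerate the censoring masks and everything downstream since Tuesday. It's also worth making the source package a required argument, and having the script stop whenever it censors more than half a run.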